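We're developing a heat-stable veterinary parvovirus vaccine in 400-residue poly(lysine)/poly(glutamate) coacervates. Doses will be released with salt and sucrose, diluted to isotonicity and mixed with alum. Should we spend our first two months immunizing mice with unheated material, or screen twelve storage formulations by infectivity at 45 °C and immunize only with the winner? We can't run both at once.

Injecting concentrated salt and sugar would worry most people, but your dilution deals with that. The weak point is ranking candidates by a stand-in measurement while the stabilizer remains in the product. An additive can be harmless to the property you screen and harmful to the one you need, and the screen will never tell you.

Your polypeptides may leave receptor-binding sites usable while masking epitopes or competing for alum, although the mechanism is unsettled. You could spend two months perfecting the storage of a weakened immunogen.

Immunize first. On the limited evidence available, expect less IgG from coacervate-derived parvovirus than from free virus, even unheated and fully infectious, despite poly(lysine)'s reputation as an adjuvant. At matched antigen and alum doses, compare virus in buffer, virus in release solution, virus in release solution plus polypeptides, and recovered virus, with a polypeptide-only control. If the deficit follows the polypeptides, try shorter chains or removal before adding alum. Both remedies are untested, so confirm them by IgG titer before starting the storage screen.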